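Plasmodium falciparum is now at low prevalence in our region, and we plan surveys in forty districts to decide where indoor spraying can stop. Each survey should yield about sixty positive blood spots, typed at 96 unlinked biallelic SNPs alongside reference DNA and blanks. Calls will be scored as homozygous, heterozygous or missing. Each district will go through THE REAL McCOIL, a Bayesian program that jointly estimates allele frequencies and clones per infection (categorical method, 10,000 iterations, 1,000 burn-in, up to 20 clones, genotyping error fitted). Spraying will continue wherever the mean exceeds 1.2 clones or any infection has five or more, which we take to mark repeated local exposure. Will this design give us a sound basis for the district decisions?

A blood spot from a low-prevalence area often holds little parasite DNA, so what gets lost at typing? Minor clones can drop out, lowering the count, but that matters most for faint mixtures, and 96 SNPs give many chances to detect a second clone. Could stray DNA add clones instead? Blanks, references and the fitted error rate should handle ordinary contamination and miscalls, so that worries me less.

What does the program need from the surviving calls? It infers clone number from heterozygosity, given allele frequencies estimated from the same sixty samples. With m unrelated clones and allele frequency p, the chance of a heterozygous call is one minus p to the power m, minus (1 − p) to the power m. At a frequency of one half, two clones give about 48 heterozygous sites, which is unmistakable.

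But what if a district nearing elimination is dominated by one lineage? Most SNPs are then locally fixed. For a rare allele, heterozygosity is roughly m times p, so many clones with very rare alleles resemble one clone with slightly commoner alleles. At a frequency of 0.001, even five clones produce only about half a heterozygous call across the panel. The data barely constrain the count, leaving the prior, which extends to twenty, and the starting values to pull it upward. Longer chains would not supply the missing information.

Would the decision rule absorb that? No, because errors from a true count of one can only go upward. Thirteen extra clones among sixty infections cross 1.2, and one badly constrained sample can trigger the five-clone rule. Even a 0.5% false rate per sample would flag about a quarter of districts.

I am fairly sure the design is unsafe as a stand-alone rule, since it risks continuing spraying precisely where transmission has collapsed. I would accept multiclonal estimates only where raw heterozygous calls clearly exceed the control error rate, and base stopping primarily on locally acquired case incidence.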